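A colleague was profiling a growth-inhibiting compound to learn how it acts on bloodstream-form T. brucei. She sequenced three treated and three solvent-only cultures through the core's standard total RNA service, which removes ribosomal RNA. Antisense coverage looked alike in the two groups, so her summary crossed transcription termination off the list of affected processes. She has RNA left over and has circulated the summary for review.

Make stranded poly(A) libraries from the leftover RNA before excluding termination. Ribosomal depletion can reveal a broad antisense increase, as follows H4v loss, but it overlooks the local peaks that poly(A) selection uncovers when base J is lost. Its 10- to 100-fold higher antisense background is the probable cause, and extra reads will not enlarge the difference. An unfamiliar compound could produce either pattern. For each preparation, divide treated by solvent-only coverage after scaling per million mapped reads, look around termination sites and across units, and report both outcomes.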